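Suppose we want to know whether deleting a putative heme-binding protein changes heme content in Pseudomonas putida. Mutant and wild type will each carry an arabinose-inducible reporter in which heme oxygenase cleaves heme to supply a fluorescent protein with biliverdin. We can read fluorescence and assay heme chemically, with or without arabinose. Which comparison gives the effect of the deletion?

Let M and W be heme per unit biomass in mutant and wild type lacking the reporter. We want R = M/W.

Carrying the induced reporter multiplies these contents by factors a and b, so a perfect chemical assay returns

R(induced) = aM/(bW) = R × a/b.

The shared reporter cancels only when a = b. The factors can differ, perhaps through unequal effects of heme consumption on the two strains. Whenever R exceeds 1 and a/b is below 1/R, an excess becomes a deficit. Such a reversal does occur in a P. aeruginosa heme transporter mutant, so we cannot presume cancellation here.

Without arabinose, promoter leak still provides oxygenase, giving new factors:

R(uninduced) = R × c/d.

Agreement between these two ratios shows only that a/b = c/d. It leaves R undetermined.

To obtain R, we must take the reporter away. Grow both genotypes with empty vector beside the induced and uninduced cultures, in about four biological replicates, holding medium, heme supply and harvest time constant. Assay all of them chemically and divide by biomass. We will report the empty-vector ratio as the deletion's effect.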